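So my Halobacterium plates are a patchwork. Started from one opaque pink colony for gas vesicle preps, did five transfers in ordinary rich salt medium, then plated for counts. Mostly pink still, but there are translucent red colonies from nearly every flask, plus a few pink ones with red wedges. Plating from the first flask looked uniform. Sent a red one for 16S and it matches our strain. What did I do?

You probably did nothing wrong. Those are almost certainly spontaneous gas vesicle mutants. Halobacterium has very active insertion sequences that disrupt or delete the plasmid-borne gvp genes, at frequencies that can reach about 1%. Vesicles scatter light and make colonies opaque pink, so without them you see the underlying red pigment. The wedges are losses that happened as the colony grew, which, along with the 16S match, argues against contamination. Five transfers gave the mutants time to accumulate.

For the next prep:

1. Restreak an opaque, unsectored colony from your earliest plate or stock, and freeze several aliquots of the resulting culture.
2. Start each prep from a fresh pink colony, with just one starter culture.
3. Let the starter stand for several days and inoculate from the floating layer, which enriches for vesicle producers.
4. Plate a dilution at harvest to check the translucent fraction. A few red colonies will only cost you a little yield.

If you want confirmation, restreak a red colony next to a pink one and incubate both fully, since opacity develops with age. A mutant should stay mostly or entirely translucent. If liquid cultures keep drifting, grow lawns from pink colonies and harvest those instead.

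When you collect the vesicles, use flotation or very gentle spins, around 60 × g, because the pressure of hard centrifugation collapses them.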